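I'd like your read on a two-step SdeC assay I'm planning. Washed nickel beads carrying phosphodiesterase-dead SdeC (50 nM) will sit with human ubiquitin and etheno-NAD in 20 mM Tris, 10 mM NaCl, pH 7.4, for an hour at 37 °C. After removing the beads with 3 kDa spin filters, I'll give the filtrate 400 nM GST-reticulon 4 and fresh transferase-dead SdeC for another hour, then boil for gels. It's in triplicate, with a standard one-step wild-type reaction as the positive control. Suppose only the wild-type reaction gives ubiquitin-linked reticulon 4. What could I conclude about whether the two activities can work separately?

I first ask what has to pass between the two steps. Phosphodiesterase-dead SdeC should make etheno-ADP-ribosylated ubiquitin, which the transferase-dead enzyme would then link to reticulon 4. That intermediate is about 9 kDa, roughly three times the filter's cutoff. Most of it, along with unmodified ubiquitin, will stay above the membrane with the beads, while my filtrate will contain mainly buffer and nucleotides.

Cutoffs aren't sharp, but 3 kDa filters are routinely used to concentrate proteins of this size, so I would expect only a small fraction to leak through. The wild-type control never meets the filter and keeps all its ubiquitin. This loss therefore doesn't cancel, and it can explain the entire difference.

I also wonder whether the intermediate could decay during the preincubation or stick to the beads in low salt. It should be reasonably stable for an hour at pH 7.4 without an active phosphodiesterase, and adsorption is probably minor beside the filtration loss unless the ubiquitin is His-tagged.

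I could conclude nothing about whether the activities work separately, because the second enzyme would have received almost no substrate. I would remove the beads by gentle centrifugation or a coarse frit, then confirm modified ubiquitin in the transferred liquid by gel and anti-ethenoadenosine blot. I would also mix the two mutants in one tube, and put mock-incubated ubiquitin and etheno-NAD through the same transfer before adding wild-type enzyme. With the intermediate retained, I expect the two-step reaction to work.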